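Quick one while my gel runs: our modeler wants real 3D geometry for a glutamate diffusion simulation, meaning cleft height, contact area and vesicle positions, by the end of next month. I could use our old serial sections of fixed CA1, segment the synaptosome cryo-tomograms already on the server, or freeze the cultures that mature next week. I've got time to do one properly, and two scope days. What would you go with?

I'd segment the synaptosome tomograms. They already exist, and they avoid fixation and dehydration, which can distort cleft height and hence glutamate concentration in the simulation. New cultures could use up both scope days without yielding enough thin synapses.

1. Spend a day screening for 10 to 15 synapses with a sealed postsynaptic compartment, a clear density and a cleft seen edge-on. Favor those with the whole contact inside the volume. Follow each postsynaptic membrane through the volume, because terminals with only an open patch can have clefts roughly 30% too wide, even when the density looks preserved.
2. Segment at about 1 to 1.5 nm per voxel with MemBrain-seg, correct the cleft by hand, and fit spheres to the vesicles.
3. Measure height between the facing membrane surfaces, since that is the space glutamate occupies. Widening may depend on the prep, so measure some open terminals separately and include their heights only if they match the sealed ones. Record contact area, vesicle centers and radii, and distances to the presynaptic membrane.
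4. Send the modeler one finished synapse in the first week. Agree on units, format and whether they need watertight meshes, because mesh repair can take longer than segmentation.
5. Keep the scope days for topping up from existing grids, if you have any.

Contact area will be your weakest number, because the missing wedge hides membranes at the top and bottom, and complete contacts tend to be the small ones. Flag extrapolated areas and have the modeler vary them across the published range.

I'd switch to the CA1 serial sections if screening yields fewer than about five usable synapses, or if the model concerns spillover, glia or CA1 specifically. They give you whole contacts and their surroundings, and you can set cleft height from cryo measurements of intact synapses or sealed terminals.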